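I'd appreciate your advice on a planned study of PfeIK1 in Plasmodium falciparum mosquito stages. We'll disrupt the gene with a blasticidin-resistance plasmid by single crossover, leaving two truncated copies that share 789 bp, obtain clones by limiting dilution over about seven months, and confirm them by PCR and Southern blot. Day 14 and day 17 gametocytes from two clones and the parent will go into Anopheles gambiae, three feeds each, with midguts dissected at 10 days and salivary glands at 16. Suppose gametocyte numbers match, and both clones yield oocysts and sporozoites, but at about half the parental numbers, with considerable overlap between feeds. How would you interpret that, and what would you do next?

Let's first ask whether the parasites in the mosquitoes are still knockouts. The shared 789 bp lets the plasmid loop out and restore the gene, and blasticidin no longer selects against that once it is withdrawn. But if knockouts couldn't transmit, we would need revertants to make up roughly tens of percent of the gametocytes, in both clones, to reach half the parental yield. Excision is normally rare, and a few weeks without drug should not enrich it that far without a large growth advantage. Reversion is therefore an unlikely explanation for clones that were clean by PCR and Southern blot.

Now we look at what else the handling does. Seven months of culture, drug selection and cloning can reduce mosquito infectivity whichever gene we target. Matching gametocyte counts doesn't guarantee matching sex ratios, maturity or exflagellation. Those differences, together with variation between feeds, can readily produce a twofold change, and our three feeds overlap considerably. Fewer sporozoites may simply follow from fewer oocysts.

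We would conclude that PfeIK1 is not essential for mosquito infection or for producing salivary gland sporozoites. The lower counts do not establish a partial defect, and sporozoite infectivity remains untested.

Next, we would genotype infected midguts and glands for the integration junctions and the intact locus, expecting the disruption to persist. If the twofold difference matters, we would run more paired feeds against a similarly cultured control transfectant or a complemented clone, comparing exflagellation, infection prevalence, oocyst counts and sporozoites per oocyst.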